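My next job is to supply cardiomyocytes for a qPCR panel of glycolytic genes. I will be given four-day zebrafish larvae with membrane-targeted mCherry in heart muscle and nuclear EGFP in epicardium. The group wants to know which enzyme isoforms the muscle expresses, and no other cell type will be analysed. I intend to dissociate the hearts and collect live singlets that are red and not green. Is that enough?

The only thing to think over is the events with both colours. Some ventricular epicardial cells in larvae like ours look weakly red, so throwing those events away costs part of that tissue. If I were studying ventricular epicardium, I would locate them in intact hearts first, retain them if they belonged to it, and test for muscle contamination.

But my tube is meant to hold cardiomyocytes alone. Nobody has settled whether those epicardial cells express a little of the muscle transgene or carry pieces of their neighbours' membrane, and I do not need to know. Either way, the event contains an epicardial cell. So does a true doublet of epicardium and muscle. All of them would add unwanted transcripts to my panel.

I will set the thresholds using non-fluorescent hearts and hearts with each reporter alone, select live singlets, and collect the mCherry-positive, EGFP-negative population. The double positives can go to waste, and the ordinary plan stands.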